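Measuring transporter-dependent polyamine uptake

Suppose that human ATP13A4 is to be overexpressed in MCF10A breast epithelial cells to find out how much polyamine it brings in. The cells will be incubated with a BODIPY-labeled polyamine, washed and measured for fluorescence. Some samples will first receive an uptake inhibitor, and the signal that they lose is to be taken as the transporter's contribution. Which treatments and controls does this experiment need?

The choice of inhibitor matters most. Benzyl viologen lowers native uptake in MCF7 breast cancer cells, but a 90-minute pretreatment at 1 mM produces no detectable reduction in MCF10A cells overexpressing ATP13A4. Subtracting the treated signal would therefore credit almost nothing to a transporter that raises uptake tenfold or more.

Use the spermidine analog methylglyoxal bis(guanylhydrazone), or MGBG, as follows.

1. Prepare parental cells, wild-type overexpressers and cells overexpressing the inactive D486N mutant.
2. Pretreat each line with vehicle or 10 µM MGBG for 30 minutes.
3. Give 1 µM labeled polyamine for 2 hours, wash, and measure fluorescence and viability.

MGBG reduces uptake of labeled putrescine, spermidine and spermine in the wild-type overexpressers. Neither drug detectably changes the low parental signal. Exposure should be short, because MGBG also inhibits polyamine synthesis and is more toxic to overexpressers over 24 hours.

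The block cannot be assumed complete, so the signal lost to MGBG serves as supporting evidence. Calculate ATP13A4's contribution as wild-type fluorescence minus D486N fluorescence, both with vehicle.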